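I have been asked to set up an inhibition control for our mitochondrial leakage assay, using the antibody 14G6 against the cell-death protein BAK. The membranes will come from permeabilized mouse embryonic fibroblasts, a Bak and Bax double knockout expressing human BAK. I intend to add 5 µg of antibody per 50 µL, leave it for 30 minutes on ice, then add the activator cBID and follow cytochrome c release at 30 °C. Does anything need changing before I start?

I will keep the antibody step on ice and run the assay as written. The mouse cells gave me a moment's pause, because in fibroblast membranes 14G6 binds and blocks mouse BAK poorly after a cold pre-incubation. That protein needs its time with the antibody at 30 °C before the activator arrives.

What counts, though, is the species of the BAK itself. These cells have lost their own Bak gene, so the only BAK in my tubes will be human. In fibroblast membranes, 14G6 blocks human BAK after pre-incubation on ice, and I have no reason to add a warm comparison.

The order of addition still matters, since 14G6 no longer binds human BAK once it has been activated. The antibody therefore gets its full 30 minutes before any cBID goes in. I will set up my usual tubes without antibody, without cBID and without either, and read inhibition as the drop in release relative to cBID alone. The protocol goes ahead on ice.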